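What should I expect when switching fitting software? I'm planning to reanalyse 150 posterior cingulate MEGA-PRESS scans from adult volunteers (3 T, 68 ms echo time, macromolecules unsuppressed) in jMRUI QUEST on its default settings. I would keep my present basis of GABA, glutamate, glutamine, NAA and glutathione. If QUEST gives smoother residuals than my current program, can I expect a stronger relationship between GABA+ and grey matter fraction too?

You could well get a smoother residual and a weaker relationship. With your acquisition and a basis that has no 3.0 ppm macromolecule entry, default QUEST widens GABA until it takes in an adjacent feature at 3.2 ppm. That tidies the residual, but the values can follow grey matter less closely than those from programs that leave the feature unfitted. It may be that the extra signal contaminates the estimate, or that the loose fit is unstable.

Give the basis a macromolecule Gaussian before you switch (centre 3.0 ppm, full width at half maximum 14 Hz, two-proton scaling), and take GABA+ as that component plus GABA. Expect QUEST's tracking then to be comparable with other fitters'.

The peak can still come out too wide, so view the components, baseline and residual against your average spectrum over 2.8 to 3.4 ppm. If it reaches across 3.2 ppm, rerun about 20 scans with a linewidth cap, and try a stiffer baseline if that rises into the peak. A simple rescaling leaves within-scanner comparisons intact. If people change rank or groups shift unequally, rerun all 150 with a model free of both faults and report both versions.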